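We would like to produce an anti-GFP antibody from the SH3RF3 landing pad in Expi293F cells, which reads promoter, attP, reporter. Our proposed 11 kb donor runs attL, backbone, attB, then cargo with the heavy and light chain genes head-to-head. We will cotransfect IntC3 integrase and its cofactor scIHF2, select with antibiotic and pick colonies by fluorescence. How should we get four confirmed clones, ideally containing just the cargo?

Expect most targeted clones to contain the complete plasmid. With this pad, donor design and selection, insertion is predominantly through the attL recombination site, even though attB is attP's natural partner. Looking only for attB junctions would throw those clones away.

First, write out the main product: promoter, attP, backbone, attB, antibody cargo, attL, reporter. Beside it, map attB insertion of the full plasmid and insertion of a circle lacking backbone.

Next, run two PCRs on the selected pool, sharing a pad promoter primer. A reverse primer in the backbone detects attL insertion, and one at the beginning of the cargo detects attB insertion. Use untransfected cells as the negative control and an attB-only integrant as the attB positive. Check lengths and sequences, as the cargo primer could also yield a product spanning backbone.

If attL junctions alone appear, proceed with the main map, bearing in mind that a backbone-only circle could mimic the band. For attB alone, switch maps and assay for backbone. For both, test all clones for both. For neither, investigate the primers, integrase activity and random integration.

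Then pick about two dozen colonies, since only around one in three resistant colonies with the expected fluorescence is targeted. Sequence both junctions, establish internal order by PCR, and count copies by Southern blot with 20 μg of DNA and a fragment extending into neighboring genomic DNA.

Finally, test those clones for backbone. Where it remains, try excision with Cre or Flp recombinase first.

You might ask, "Can we count on that excision, and what if it doesn't work?"

No, it is a reasonable option that has not been shown to work for this locus, and it requires recognition sites flanking the backbone in advance. Omitting attL does give attB insertion here, but the backbone still enters, so that is no fallback for removal. Add the flanking sites now. If excision fails, use verified whole-plasmid clones for your antibody production, and reserve any work requiring a backbone-free locus for clones with confirmed removal.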